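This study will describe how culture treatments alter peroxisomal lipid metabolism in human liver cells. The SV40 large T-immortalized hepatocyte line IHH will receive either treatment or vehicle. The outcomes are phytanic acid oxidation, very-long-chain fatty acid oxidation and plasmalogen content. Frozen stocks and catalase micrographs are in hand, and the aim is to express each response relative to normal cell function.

Vehicle-treated IHH cells will not define normal function. The line lacks PEX7, the receptor for proteins bearing peroxisomal targeting signal 2 (PTS2), so α-oxidation and plasmalogens are markedly deficient before any treatment. Catalase import, which uses PTS1, and β-oxidation still look normal.

Models will be assigned by outcome. Phytanic acid experiments will use HepG2 cells. Plasmalogen experiments will use control skin fibroblasts, with content expressed as C16:0 dimethylacetal divided by C16:0 methyl ester. Because HepG2 plasmalogens can be very low, that line will qualify for this outcome only after comparison with fibroblasts in the same assay.

The defect is documented in a single IHH stock and will be presumed in ours pending testing. We will stain catalase and thiolase alongside HepG2, and immunoblot thiolase. Punctate catalase with diffuse, uncleaved thiolase will count as selective PTS2 failure. A PEX7 blot and three-day rescue of PTS2-GFP by PEX7, but not PEX5L, will identify the cause. If it is confirmed, IHH results will be reported as coming from a plasmalogen-deficient model.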